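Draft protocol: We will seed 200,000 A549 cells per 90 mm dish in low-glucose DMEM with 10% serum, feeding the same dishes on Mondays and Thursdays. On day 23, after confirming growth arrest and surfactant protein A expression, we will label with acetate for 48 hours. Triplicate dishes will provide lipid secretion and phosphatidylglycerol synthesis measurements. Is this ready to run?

Comments: Your readiness test confirms that a component is present and assumes that the system works. That overstates function whenever further steps can fail independently. An engineered mouse protein can be plentiful and correctly located while the animals resemble those with none.

Here, arrest and surfactant protein A would approve deteriorating cultures, and you might decide that A549 cells cannot make phosphatidylglycerol. Its synthesis declines to almost nil by day 25, when respiration is low and roughly a third of cells are dead or dying. Secretion per unit protein peaks much earlier, near day 7, though the exact day is less certain. Revise as follows.

1. Drop the maturity test as a guide to timing.
2. On day 5, add serum-free medium with 0.5 µCi/mL carbon-14 acetate, and harvest on day 7.
3. For phosphatidylglycerol, label extra dishes from day 2 to day 4.
4. Check unlabelled wells with annexin V and propidium iodide.
5. Divide total secreted lipid counts by cell protein.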